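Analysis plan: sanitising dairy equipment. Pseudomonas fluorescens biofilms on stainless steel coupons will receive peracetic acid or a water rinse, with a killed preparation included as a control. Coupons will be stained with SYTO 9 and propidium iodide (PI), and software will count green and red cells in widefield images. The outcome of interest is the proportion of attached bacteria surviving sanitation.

The green fraction will be reported as maximum survival among imaged cells, and the red fraction as minimum damage. This is because SYTO 9 also labels the cell boundary and stays there despite PI. Damaged cells that appear to have lost their nucleic acids can consequently lack red signal and be scored as live. Agreement between coupons cannot exclude this error.

Follow-up will concentrate on green cells. All three conditions will be imaged by structured illumination microscopy, with channels examined separately. Green interiors without PI will be scored intact (I), red interiors damaged regardless of rim (R), and PI-negative hollow rings also damaged (H). The intact fraction will be I/(I+R+H), calculated for each condition.

We will also record red shells around green interiors, which suggest extracellular nucleic acids coating intact cells. If these are common, both limits will be withdrawn.

Support for green rims is qualitative, largely from ethanol-treated Staphylococcus aureus, and inconsistent across laboratories, so the analyst must verify the pattern on these coupons. Survival claims will additionally require colony counts.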